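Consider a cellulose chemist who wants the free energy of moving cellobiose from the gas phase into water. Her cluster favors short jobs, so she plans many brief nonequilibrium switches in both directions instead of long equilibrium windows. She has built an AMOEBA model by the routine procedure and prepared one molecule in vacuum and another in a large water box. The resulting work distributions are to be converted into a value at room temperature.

However the switching is done, a converged calculation returns the answer its parameters dictate. Routine AMOEBA parameterization reduces hydroxyl oxygen quadrupoles to 0.7 or 0.6 of their gas-phase size, a correction developed for small alcohols. These quadrupoles help represent lone pairs, and reducing them weakens hydrogen bonds. In glucose and its 1→4-linked oligomers, a factor of 0.7 sacrifices about 1 kcal/mol of favorable hydration per hydroxyl. The remedy is to use them at full size.

First, obtain multipoles from Poltype2 using grid-based distributed multipole analysis. Other schemes require fresh validation.

Second, compare the final oxygen quadrupoles with the unscaled ones. Wherever a factor was applied, divide every component by it. Add no scaling to hydrogens, and re-equilibrate.

Third, estimate the free energy of turning off each interaction and combine the terms:

ΔG(hydration) = ΔG(electrostatic, vacuum) − ΔG(electrostatic, water) − ΔG(van der Waals, water).

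Use the spread of three replicates as the uncertainty, because bootstrap errors run small. Cellobiose should lie within a few kcal/mol of −40.

Fourth, run glucose as a control, weighting it 36% α and 64% β. Its customary reference, about −25.5 kcal/mol, is uncertain because glucose hardly evaporates. Therefore also look for about 11 hydrogen bonds to water (donor–acceptor distance within 3.5 Å, angle above 145°), donor lifetimes around 8 ps, and finite-size-corrected diffusion near 6.6 × 10⁻¹⁰ m²/s at 0.1 mol/kg. Hydration-shell structure is too insensitive to guide the choice.

Finally, respect the limits. The benefit cannot be assumed above about 0.5 mol/kg, and full quadrupoles make already sluggish diffusion worse in concentrated solutions. Oligomers with α1→4 links need their glycosidic torsions checked against NMR. Other sugars remain untested and call for runs at both 0.7 and 1.0, judged against independent data. Small alcohols retain their scaling.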